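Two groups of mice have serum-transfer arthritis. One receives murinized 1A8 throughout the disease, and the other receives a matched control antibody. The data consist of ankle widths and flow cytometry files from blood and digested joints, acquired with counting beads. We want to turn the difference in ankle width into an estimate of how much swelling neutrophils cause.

As a simple model, write swelling as S = b + aN + cM, where N and M are neutrophil and monocyte numbers, a and c are their effects per cell, and b is background. The group difference is then ΔS = aΔN + cΔM.

Confirming neutrophil loss establishes only ΔN. Since c is unknown, isolating the neutrophil term requires ΔM to be near zero. Yet murinized 1A8 can remove all neutrophils while raising monocytes, so the terms could cancel. That rise has limited support from blood and inflamed skin, and joints need their own measurement.

Percentages cannot supply ΔM, because removing a fraction f of leukocytes multiplies other shares by 1/(1−f). Instead, gate without the masked Ly6G, using CD11b, Ly6C, Siglec-F and CD115, and calculate cells = cell events × beads added / bead events. Scale per microliter and per joint, then form treated-to-control ratios with confidence intervals.

Monocyte ratios tightly around one remove the second term. A rise leaves two unknowns and demands another experiment. Repeat with, for example, the weaker rat 1A8, and interpret ΔS only after verifying stable monocytes and substantial neutrophil loss in joints.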